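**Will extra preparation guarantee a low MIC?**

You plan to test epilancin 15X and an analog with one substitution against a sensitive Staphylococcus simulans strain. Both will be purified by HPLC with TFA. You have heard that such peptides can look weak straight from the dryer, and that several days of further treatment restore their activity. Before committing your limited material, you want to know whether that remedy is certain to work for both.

The usual practice of drying the fractions and adding water understates epilancin potency, probably because it leaves trifluoroacetate on the basic residues. For epilancin 15X, repeated lyophilization from HCl works, and you can expect MICs below about 1 µM against sensitive staphylococci. For the analog it is the best bet, but the improvement may be different in size.

Dissolve each dried peptide in 2 mM HCl at roughly 3 mL per mg, freeze it in liquid nitrogen and lyophilize it overnight. Complete at least three cycles. That number is effective, although the minimum is not established. Reconstitute in sterile water, measure the concentration and confirm the intact mass.

A high MIC afterward need not mean that the treatment failed, because one substitution or a change of test species can move the value more than tenfold. Removal of trifluoroacetate is judged by fluorine NMR or ion chromatography. Put both peptides through identical cycles, so that a difference in preparation cannot pass for an effect of the substitution.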